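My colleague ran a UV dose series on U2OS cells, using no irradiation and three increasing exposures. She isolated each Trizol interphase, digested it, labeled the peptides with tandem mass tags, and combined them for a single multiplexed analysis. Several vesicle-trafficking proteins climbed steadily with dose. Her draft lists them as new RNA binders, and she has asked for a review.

Each reporter intensity comes from whatever one tube's interphase retained, both RNA-linked and free. Higher doses create more complexes, and these bring more free protein with them. A nonbinder can therefore climb smoothly while the zero-dose channel understates its background. Combining tagged peptides cannot correct this, because the unequal recovery has already happened. The draft should say "UV-enriched candidates."

She should move the mixing to the start. At one chosen dose, she should pool equal amounts of SILAC-labeled irradiated and unirradiated cells and extract them together, so carryover affects both labels alike. After selective precipitation with lithium chloride in isopropanol, she can calculate bound over free as (irradiated − unirradiated)/(2 × unirradiated). That formula is invalid for her present channels.

Abundant candidates scoring at least 1 should go to immunoblotting, using equal aliquots of intact protein with and without RNase, alongside positive, negative and unirradiated controls. She can name as binders those whose normal-mass band grows after RNase. The others remain unproven, since weak crosslinkers can escape this test.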